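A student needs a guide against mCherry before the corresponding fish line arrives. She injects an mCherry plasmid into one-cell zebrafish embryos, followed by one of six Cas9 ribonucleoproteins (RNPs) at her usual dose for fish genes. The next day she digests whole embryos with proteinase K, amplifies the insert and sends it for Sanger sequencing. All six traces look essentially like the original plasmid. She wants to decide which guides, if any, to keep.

**How do these traces arise?** PCR copies plasmid from both nuclei and cytoplasm. The cytoplasmic share probably stays unedited and swamps any indels.

**Should she discard the guides?** No, because even active guides can look inactive this way.

**What should she change?** Above all, she should isolate nuclei. After reinjecting with double the RNP, she should homogenize day-old embryos on ice, pellet the material, and spin it twice through 1 M sucrose before extracting DNA. Evidence is limited, so she should sequence the first supernatant too, checking that nuclei show more editing.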